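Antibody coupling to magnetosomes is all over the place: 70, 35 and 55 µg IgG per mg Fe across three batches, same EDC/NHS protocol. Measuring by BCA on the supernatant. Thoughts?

I'd suspect the measurement first. NHS and EDC both interfere with BCA, and magnetosomes can shed membrane protein or leave fine particles in the supernatant. Because you calculate binding by difference, those errors go straight into your result.

Run one batch in triplicate, alongside particles taken through the protocol without IgG, and IgG with reagents but no particles. Signal in the first control reveals background, while the second shows whether you recover your input correctly. Clear supernatants on the magnet, centrifuge and desalt them, then read against IgG standards, since BSA responds differently.

If replicates agree and the controls are clean, the coupling probably does vary. Moisture-damaged EDC is the usual cause, so warm the bottle before opening and dissolve it immediately before use. Activate for 15 minutes in MES at pH 5.5 to 6, wash quickly, and couple for two hours at pH 7.2 to 7.5, with no Tris, glycine or carrier protein present. Differences in clumping or membrane coverage come next, so standardize washing and sonication, and measure iron after coupling to account for particle losses.

If the scatter persists, measure bound antibody directly using a fluorescent IgG tracer, with standards containing the same amount of particles. An antigen binding test will tell you whether the batches differ in a way that matters.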